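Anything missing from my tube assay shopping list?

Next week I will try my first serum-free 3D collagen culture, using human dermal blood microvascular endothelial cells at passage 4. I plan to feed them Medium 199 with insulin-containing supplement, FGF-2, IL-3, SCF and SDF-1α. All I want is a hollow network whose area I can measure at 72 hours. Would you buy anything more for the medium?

Your list is fine. Extra ingredients become necessary when the dermal cells are lymphatic, because on those five factors they mostly make cords that appear to fall apart. Such cultures get forskolin, IBMX, SB239063 and tubacin from the first feed. Yours are blood endothelial cells, which already form lasting tubes with lumens in the medium you describe. Feed once the collagen sets, refresh at 48 hours, fix at 72, and measure area at positions chosen ahead of time. Go ahead with the five factors alone.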